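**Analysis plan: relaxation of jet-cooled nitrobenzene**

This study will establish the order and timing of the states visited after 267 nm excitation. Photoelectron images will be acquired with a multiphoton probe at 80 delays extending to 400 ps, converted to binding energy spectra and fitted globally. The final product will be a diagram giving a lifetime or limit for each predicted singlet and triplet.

Conventionally, a predicted state without a signal is declared too short-lived to observe. That presumes it is detectable, yet multiphoton imaging sees nitrobenzene's singlets while missing a roughly 5 ps step present in solution, perhaps because one triplet's preferred cation state is energetically inaccessible.

We will therefore add transient absorption, pumping at 267 nm and probing 340–750 nm, at about 10 mM in both hexane and isopropanol. Solution lifetimes will be listed separately. If an extra decay and rise match without changes in band shape, we will mark a probable intermediate and leave its gas-phase lifetime unassigned.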